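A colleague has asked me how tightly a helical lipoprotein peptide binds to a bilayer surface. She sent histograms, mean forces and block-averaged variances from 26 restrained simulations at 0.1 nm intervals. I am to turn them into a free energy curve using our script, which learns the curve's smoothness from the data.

Her variances cover sampling alone, while the Gaussian process noise must also absorb model mismatch. Fixing it at her numbers could collapse the length scale and distort the binding well. I will instead add blockdiag(σf²I, σd²I) to the kernel covariance, with one unknown variance for all histogram free energies and another for all mean forces. Then I will sample both jointly with the kernel's length and amplitude, using broad priors on their logarithms and a leave-one-out score with window offsets marginalized. Her estimates become a comparison, which I expect the inferred noise to exceed.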